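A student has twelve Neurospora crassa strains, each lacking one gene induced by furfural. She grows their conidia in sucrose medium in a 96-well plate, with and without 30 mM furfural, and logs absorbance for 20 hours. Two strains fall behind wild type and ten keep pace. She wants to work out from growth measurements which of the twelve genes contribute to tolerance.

Early absorbance plausibly arises mostly from germination and initial biomass, whereas colony radius follows r = r₀ + v(t − delay) once extension starts. Normal absorbance therefore need not imply normal v, so all twelve need agar alongside liquid, adding 60 mM to expose dose-dependent defects. Dividing treated by untreated v cancels baseline slowness. Dividing again by wild type's ratio cancels ordinary furfural inhibition, leaving S, which falls below one when extension is unusually sensitive. Score germination and lag separately, since slopes omit them, and discard only strains unaffected in both formats.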